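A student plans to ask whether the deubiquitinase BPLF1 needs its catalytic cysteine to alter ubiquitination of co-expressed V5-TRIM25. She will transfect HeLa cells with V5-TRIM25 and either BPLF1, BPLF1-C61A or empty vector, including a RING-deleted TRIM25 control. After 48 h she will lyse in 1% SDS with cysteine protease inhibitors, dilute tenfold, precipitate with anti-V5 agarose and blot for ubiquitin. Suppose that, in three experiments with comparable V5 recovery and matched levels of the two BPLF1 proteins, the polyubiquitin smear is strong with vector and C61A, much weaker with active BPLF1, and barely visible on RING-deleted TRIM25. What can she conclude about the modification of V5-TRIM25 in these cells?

The first thing to establish is whose ubiquitin is in that smear. An anti-V5 precipitate could contain ubiquitinated binding partners, but lysis in 1% SDS disrupts most noncovalent associations before dilution. Partners would have to survive or reassociate in quantity to explain a strong signal, which is unlikely. The SDS and cysteine protease inhibitors also make it unlikely that BPLF1 stripped the chains after lysis.

You might also wonder about overexpression, since abundant TRIM25 could ubiquitinate itself more than the endogenous protein does. That limits extrapolation to normal levels, but her question concerns V5-TRIM25 in these cells. With comparable V5 recovery and matched BPLF1 proteins, overexpression is shared across the comparison and doesn't explain why active BPLF1 differs from C61A.

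She can conclude that V5-TRIM25 is polyubiquitinated in these cells and that BPLF1 reduces this modification in a way that requires its catalytic cysteine, C61. The near absence of the smear on the deletion construct shows that the modification largely depends on TRIM25's RING domain, as expected for autoubiquitination. Direct removal of the chains by BPLF1 is the simplest explanation, although distinguishing that from a catalytic effect on another component would take an assay with purified proteins.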